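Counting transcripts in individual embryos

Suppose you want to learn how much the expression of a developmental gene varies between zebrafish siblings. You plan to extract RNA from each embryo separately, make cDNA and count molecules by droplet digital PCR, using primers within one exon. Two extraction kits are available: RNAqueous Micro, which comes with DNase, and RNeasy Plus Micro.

These primers also count genomic DNA, and a bundled DNase does not guarantee its removal. In single-embryo preparations, RNAqueous RNA remains contaminated after that treatment, whereas the RNeasy gDNA Eliminator column leaves hardly any DNA. Choose RNeasy. If you use RNAqueous, add a Heat&Run digest, which removes most but not all of the remainder.

Before counting, run qPCR on 2 ng of RNA without reverse transcription for elfa and the multicopy repeat loopern4, which reveals traces that elfa misses. Include water and a genomic DNA control that must amplify. If elfa amplifies or the repeat is strong, digest and retest.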